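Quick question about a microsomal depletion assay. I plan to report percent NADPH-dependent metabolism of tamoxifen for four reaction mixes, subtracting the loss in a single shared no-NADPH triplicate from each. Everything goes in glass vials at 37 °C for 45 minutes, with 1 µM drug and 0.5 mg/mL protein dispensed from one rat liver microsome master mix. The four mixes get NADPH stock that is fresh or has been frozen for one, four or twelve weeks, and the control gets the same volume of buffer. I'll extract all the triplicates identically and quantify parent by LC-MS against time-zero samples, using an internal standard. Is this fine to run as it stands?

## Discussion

Can one control serve four mixes? I look at what differs between them. The microsomes, drug, vials, timing and extraction are all shared. Only the NADPH stock changes, and leaving it out makes the four controls identical. One triplicate therefore estimates the same background for all. Its error carries into each reported percentage, but cancels in the differences between mixes.

Could tamoxifen vanish onto surfaces? It is very lipophilic, so I take that seriously. But 0.5 mg/mL of microsomal protein brings a few hundred micromolar phospholipid, against 1 µM drug. The membranes should hold most of it, and glass limits the losses seen with plastic. Remaining adsorption should be similar in the control. Time-zero samples and the internal standard cover recovery and instrument response.

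Will the cofactor run out? I assume the usual concentration of about 1 mM. That is a thousandfold excess over drug. Microsomes also oxidize NADPH without substrate, perhaps a few hundred micromolar over this incubation, but that should leave plenty. Frozen stocks could lose some potency and still saturate the reductase. Similar results across the four mixes would therefore mean that the stocks work equally well in this assay, which is a reasonable thing to measure.

Is 45 minutes a sensible window? Rat liver microsomes readily demethylate and oxidize tamoxifen, so I expect measurable loss. Some slowing over time would matter for a clearance estimate. You are reporting percent depletion at a fixed time, which does not require a constant rate. The main metabolites also differ from the parent in mass, so LC-MS should distinguish them.

I find no likely failure that your design leaves uncovered, and I am fairly confident that the shared subtraction is valid. Go ahead and run it as it stands.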